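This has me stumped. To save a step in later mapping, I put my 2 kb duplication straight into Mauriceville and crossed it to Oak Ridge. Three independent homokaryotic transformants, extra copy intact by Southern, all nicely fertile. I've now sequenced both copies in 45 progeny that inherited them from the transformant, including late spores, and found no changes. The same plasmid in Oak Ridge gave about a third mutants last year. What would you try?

I'd put the duplication back in Oak Ridge. Mauriceville (FGSC 2225) is a natural mutant of rid, a gene central to RIP, and is largely RIP-deficient. RIP acts before the parental nuclei fuse, and a proficient partner doesn't rescue the Mauriceville genome, so your duplication probably gets little or none. Zero in 45 puts the rate below about 7%, and you've covered heterokaryosis, early spores and a single unlucky insertion site.

Start now by crossing last year's Oak Ridge transformant to plain Mauriceville, if mating types allow. RIP should proceed in the Oak Ridge nucleus, so you still save your mapping step. Otherwise, do the RIP in Oak Ridge and cross a sequenced allele to Mauriceville afterward, which costs only one extra generation. You could also recross existing progeny that carry both copies and the Oak Ridge rid allele. Try several, since other Mauriceville genes may contribute to the defect.

Meanwhile, sequence rid from your stock and verify its identity, and run a known mutant from last year through the same assay. If doubt remains, Southern a dozen progeny with Sau3AI and DpnII. Changed sites or methylation would reveal RIP that your PCR missed, though dropout is unlikely if both copies amplified separately every time.

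To confirm the cause for your construct, cross the Mauriceville and Oak Ridge transformants to Oak Ridge side by side, each as both male and female. I'd expect only the Mauriceville transformants to fail. If everything fails, suspect conditions, while a reciprocal difference suggests a maternal effect.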